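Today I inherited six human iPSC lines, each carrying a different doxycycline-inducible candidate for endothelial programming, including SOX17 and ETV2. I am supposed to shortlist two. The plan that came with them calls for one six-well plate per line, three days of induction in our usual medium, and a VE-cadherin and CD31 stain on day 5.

I should cross every candidate with LaSR basal, mTeSR and plain DMEM/F12, both replated and undisturbed, before shortlisting. Replating means Accutase on day 2, then about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632, keeping doxycycline on.

Otherwise I risk mistaking unsuitable conditions for weak factors. That passage alone can bring SOX17 from barely positive to roughly two fifths VE-cadherin-positive, and medium alone can bring ETV2 from minority to near-complete conversion. FGF2 mainly adds CD31, so it can wait. Not every line needs replating, and my undisturbed wells will show which do.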